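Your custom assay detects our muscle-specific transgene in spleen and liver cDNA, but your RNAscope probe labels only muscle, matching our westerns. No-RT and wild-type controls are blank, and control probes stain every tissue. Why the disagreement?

The likeliest explanation is that spleen and liver make a trace of real transgene RNA, which qPCR picks up more readily than the other methods. Muscle promoters often leak slightly, depending on integration site and copy number. PCR can find a few copies in RNA from thousands of cells, whereas a section would show only an occasional dot and a western nothing. Your controls argue well against genomic DNA, cross-reaction with the endogenous gene and degraded RNA in the sections, but cannot exclude antisense RNA.

Start by comparing your existing Ct values at equal RNA input, since reference genes vary between these tissues. A gap of ten cycles means roughly 0.1% of the muscle level, which fits your staining perfectly well. A gap of only three or four needs another explanation.

The next candidate is carryover from muscle during dissection or homogenisation. Contaminating RNA leaves no-RT controls blank, and wild-type samples can miss it if processed separately. Test the same cDNA for a skeletal muscle transcript such as Myh1 or Myh4. If it exceeds wild-type levels and tracks the transgene signal, collect again with clean instruments, taking and processing liver and spleen first. Trim the liver carefully, as a scrap of diaphragm easily comes with it.

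A strong signal without muscle markers would suggest an antisense or partial transcript from the insertion site, though this needs testing in each line. Ordinary RT-qPCR detects either strand and needs only a short target, while RNAscope is strand-specific and usually needs several hundred bases. To identify the strand, reverse transcribe RNA from all three tissues with each assay primer separately. The reverse primer copies sense RNA, and the forward primer copies antisense. Include a reaction with enzyme but no primer to measure self-priming, and switch to tagged primers if that background is substantial. Mostly antisense RNA in spleen and liver would explain both the negative staining and the blank westerns. An assay within the probe's target region, across a splice junction if there is one, should reflect the intended message better, although without a junction it still needs strand-specific cDNA.

If the signal proves to be a trace or antisense, neither reagent is faulty. Report it as a percentage of the muscle level, separately for each strand if tested, with protein detected only in muscle. Take more care with a recombinase such as Cre, where slight leak has permanent effects, and check those organs for recombination.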